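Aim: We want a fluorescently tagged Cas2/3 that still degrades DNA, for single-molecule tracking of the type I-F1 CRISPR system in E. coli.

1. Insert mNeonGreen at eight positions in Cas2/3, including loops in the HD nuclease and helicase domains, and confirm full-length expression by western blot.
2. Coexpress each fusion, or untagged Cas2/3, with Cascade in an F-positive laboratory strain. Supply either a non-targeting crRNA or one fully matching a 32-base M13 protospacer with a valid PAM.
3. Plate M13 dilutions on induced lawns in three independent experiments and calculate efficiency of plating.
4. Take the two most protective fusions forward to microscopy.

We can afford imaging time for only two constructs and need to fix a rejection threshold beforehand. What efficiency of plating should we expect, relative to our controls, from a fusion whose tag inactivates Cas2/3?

A fusion with dead Cas2/3 still leaves the cell with a working Cascade, and a perfect 32-base match with a valid PAM should let that complex bind tightly. I would expect an efficiency of plating near one only if binding alone does M13 no harm.

That seems a fair assumption for a large lytic phage targeted in a dispensable region, but I doubt it here. M13 depends on a small double-stranded replicative form, nearly all of which is essential genes or regulatory sequence. Induced Cascade could occupy the first few copies and obstruct transcription or rolling circle replication. M13 plaques are also just zones of slowed growth, so a partial drop in phage output could make them invisible without any DNA being degraded.

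Would the controls catch this? The non-targeting crRNA shows that the lawn supports infection, which deals with loss of the F pilus or general toxicity from a fusion. The western shows whether the protein is full length, though an insertion in an HD or helicase loop could easily leave it intact and inactive. Untagged Cas2/3 gives the protection from binding and degradation together. None of these tells me what binding achieves alone.

So I expect that an inactive fusion could plate far below the non-targeting control, possibly as low as the untagged one. I cannot say how far, because that depends on the position and strand of the protospacer and on Cascade levels. I am quite sure, though, that the outline cannot yet justify a threshold, and its two most protective fusions could both be unable to degrade DNA.

Before screening, I would plate M13 on cells carrying targeting Cascade and an HD active-site mutant of Cas2/3, alongside the existing controls. That supplies the expected value for an inactive fusion. If it sits well above untagged Cas2/3, say a hundredfold, I would fix the cutoff halfway between them on a log scale. If the two are close, I would choose the imaging constructs by directly measuring loss of a target plasmid, with the protospacer placed away from its origin and marker.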